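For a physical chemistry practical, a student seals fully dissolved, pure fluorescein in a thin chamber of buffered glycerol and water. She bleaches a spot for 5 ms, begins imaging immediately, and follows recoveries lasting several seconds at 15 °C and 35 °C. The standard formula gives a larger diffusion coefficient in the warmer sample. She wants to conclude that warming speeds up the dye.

**When can such a comparison mislead?** A small slow pool bleaches disproportionately and can shift the fitted coefficient while fast diffusion stays constant. Evidence for one is mixed for free fluorescent protein in nuclei, where you should check the residuals.

**Does that apply here?** It does not. One dissolved dye in a uniform solvent has nothing to detain it, and the bleach is negligible beside the recovery time.

**How should she proceed?** She should keep the standard fit, inspect it as usual, and report faster diffusion with uncertainty from replicate chambers.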